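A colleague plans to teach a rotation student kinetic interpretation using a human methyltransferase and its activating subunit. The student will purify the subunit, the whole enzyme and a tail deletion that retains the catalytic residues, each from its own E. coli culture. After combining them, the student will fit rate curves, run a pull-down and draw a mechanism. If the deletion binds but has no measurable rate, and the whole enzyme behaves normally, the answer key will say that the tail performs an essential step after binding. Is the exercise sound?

The answer key would teach an inference that these data cannot support. A rate describes a particular protein preparation, and the student must check the preparation before turning a missing rate into a mechanism.

The example to give is the catalytic domain of ExoS with human 14-3-3β, produced in E. coli and assayed in vitro. Mixing activates the domain when its tail is present. With the whole tail gone, it still binds and is inactive after mixing, but it is active when the proteins are made in the same cell. The proposed key would get that enzyme wrong. How widely this occurs isn't established, so the methyltransferase needs its own comparison.

Add these steps to the exercise.

1. Have the student state what each control shows. The pull-down demonstrates association, which an enzyme can manage without being in working order. The whole enzyme validates mixing for the whole enzyme only, because a deletion can change how a protein folds or lasts on its own.
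2. Co-express the deletion with the activating subunit and purify them as a complex. This is the addition that matters most, and a strong pull-down is no reason to skip it.
3. In parallel, make the deletion alone, using the same strain and induction, and mix it with the subunit.
4. Prepare a co-expressed, catalytically dead mutant to reveal any activity from contaminants.
5. Collect rate curves for all three at the same enzyme concentration and excess of subunit.

If only the co-expressed deletion transfers methyl groups, mixing gave a false negative. The student can then say that catalysis in vitro proceeds without the tail, although the tail may still affect its speed.

Rewrite the key so that the correct response to an inactive mixture is to request the co-expressed sample, and schedule the mechanism drawing after that assay.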